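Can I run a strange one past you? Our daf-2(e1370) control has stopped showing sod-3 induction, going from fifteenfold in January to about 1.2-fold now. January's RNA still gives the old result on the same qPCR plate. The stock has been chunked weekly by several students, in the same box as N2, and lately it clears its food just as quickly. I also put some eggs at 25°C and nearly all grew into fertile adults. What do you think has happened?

Your stock has almost certainly been taken over by N2. Real e1370 eggs raised at 25°C arrest almost entirely as dauers, and the January RNA shows that the qPCR works. A few stray wild-type worms would soon outbreed the mutants under weekly chunking. A swapped label would look the same, while a spontaneous suppressor is much less likely.

Thaw a vial frozen in January or earlier, or reorder CB1370 from the CGC. Before using it, put eggs at 25°C alongside N2 and look for dauers after about three days. If you want proof of what happened, amplify and sequence across the e1370 site in about ten single worms from the current stock. Wild-type sequence means replacement, whereas homozygous mutants that grow through at 25°C suggest a suppressor.

If you have no frozen stock, any dauers on your test plate may be surviving mutants. Recover them individually at 15°C, then retest and genotype their progeny.

From now on, keep daf-2 at 15°C in its own box, since warmer growth favours anything that escapes dauer. Have one person maintain it by picking, return to frozen stock every few months, and run a dauer plate with each important experiment. Tell the students too, because anything done with this stock since January's good result, including crosses, needs checking.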